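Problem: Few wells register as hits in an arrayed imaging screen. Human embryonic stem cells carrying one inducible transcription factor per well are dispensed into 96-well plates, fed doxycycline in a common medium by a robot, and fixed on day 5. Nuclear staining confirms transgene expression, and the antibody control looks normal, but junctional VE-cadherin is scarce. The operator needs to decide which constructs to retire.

Each well's score reflects its handling and base medium as well as its factor. Passaging can lift SOX17 from almost no VE-cadherin to nearly half positive, and replacing LaSR basal with plain DMEM/F12 can roughly triple ETV2 conversion.

Before retiring constructs, run duplicate plates in LaSR basal, mTeSR and plain DMEM/F12. On day 2, replate one set at about 18,000 cells/cm² on laminin-511 fragment with doxycycline and 5 µM Y-27632. Image both sets against uninduced wells. Replating is little tested beyond SOX17, so judge its effect construct by construct.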